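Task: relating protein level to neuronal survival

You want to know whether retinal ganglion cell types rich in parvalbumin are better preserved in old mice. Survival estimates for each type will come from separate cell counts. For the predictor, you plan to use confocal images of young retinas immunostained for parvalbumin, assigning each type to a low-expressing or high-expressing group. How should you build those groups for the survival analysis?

The usual approach is to average one stain's intensity for each type and split at the median, but the resulting groups can depend on the stain. In parvalbumin-Cre retina carrying tdTomato, large ganglion cells can be dim with rabbit staining and bright with chicken staining, although both label the same cells. Which better represents abundance is unknown. If a type changes groups, its survival value goes with it, and your association could weaken or reverse.

Validate the predictor first.

1. Obtain young retinas without a fluorescent reporter, so that reporter light cannot enter either measurement.
2. Apply two independent parvalbumin antibodies together, with widely separated fluorophores. Prepare a second piece with the colors interchanged.
3. Acquire unsaturated images. Define cell boundaries and types with markers other than parvalbumin.
4. Measure both stains in every outlined cell, and subtract the background for each channel.
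5. Choose one reference type. For each stain and piece, divide every other type's corrected mean by that of the reference.
6. Compare these ratios between stains, and act as shown below.

| Finding | Action |
|---|---|
| The ratios agree in both pieces. | Form the expression groups, noting that a bias shared by both stains is still possible. |
| The discrepancy stays with a color. | Check the detection setup and measure again. |
| The discrepancy stays with an antibody. | Titrate both, and use each alone to check for competition. |
| The discrepancy survives these checks. | Measure abundance another way, for example by mass spectrometry of sorted types. |

Do not resolve a conflict by blending the scores or adopting the stronger signal. Cre reporter intensity is no substitute either, since it reflects recombination.

Run the survival comparison by expression group once the ranking is confirmed. If you must proceed sooner, call the predictor labeling intensity, identify the antibody and detection setup, and limit the conclusion to that stain.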